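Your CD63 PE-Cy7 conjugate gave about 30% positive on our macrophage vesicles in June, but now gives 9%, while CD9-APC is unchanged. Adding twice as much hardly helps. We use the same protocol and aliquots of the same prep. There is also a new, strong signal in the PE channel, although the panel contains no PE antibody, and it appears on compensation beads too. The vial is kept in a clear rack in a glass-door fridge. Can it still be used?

No, I'd replace it. The PE-Cy7 has almost certainly degraded from light exposure in the fridge. Damaged Cy7 stops accepting energy from PE, so the signal moves into the PE channel, as your beads show. Extra antibody or new compensation won't restore the lost sensitivity.

- Compare old and fresh vials on beads at identical settings. A much higher ratio of PE to PE-Cy7 signal in the old vial confirms it.
- Store the replacement in an opaque box at 2 to 8°C, never frozen, and stain in the dark.
- Titrate it, redo compensation and repeat the affected runs, using a June aliquot as your reference.

Since your PE channel is free, consider plain CD63-PE, which is bright and more stable. Check any other tandems from that rack too.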